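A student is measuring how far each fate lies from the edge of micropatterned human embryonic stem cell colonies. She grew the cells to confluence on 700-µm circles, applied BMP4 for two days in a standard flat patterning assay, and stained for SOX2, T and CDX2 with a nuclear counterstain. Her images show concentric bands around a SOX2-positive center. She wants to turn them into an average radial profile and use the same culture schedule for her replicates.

The right procedure follows from what generates the measurement. A circular island gives cells an edge and a center, and their response to signals varies with position. Markers therefore record radial fate. They do not record whether tissue has risen into a particular shape.

That distinction causes trouble when SB431542 and CHIR99021 are used to produce central protrusions. Full islands then mostly form domes while still showing a SOX2 center and T edge, so induction must begin when they are at least about half covered but not yet full.

Here the treatment is BMP4 in a flat assay. Confluent colonies are its normal starting material, and radial fate is itself the quantity wanted. She can keep her schedule and derive the usual profile.

1. Since the boundary sets the geometry, fit a circle to each colony to obtain its center and radius R. Exclude torn or merged colonies by a rule fixed beforehand.
2. Since all three markers are nuclear, segment the nuclei and measure each marker's background-subtracted intensity within them.
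3. Since the pattern is roughly symmetric, position reduces to one number. For a nucleus at distance r from the center, the distance from the edge is d = R − r.
4. Since nuclei at similar d experience similar conditions, group them into rings, for example 20 µm wide.
5. Since outer rings contain more nuclei, totals would exaggerate the edge. Calculate each ring's mean as summed nuclear intensity values divided by the number of nuclei.
6. Since colonies on one coverslip share their handling, average their profiles within each experiment, then estimate variation across independent experiments.

She can report the peak position and width of each band from these curves, keeping staining and imaging settings constant. The replicates should start at confluence, just as the first run did.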